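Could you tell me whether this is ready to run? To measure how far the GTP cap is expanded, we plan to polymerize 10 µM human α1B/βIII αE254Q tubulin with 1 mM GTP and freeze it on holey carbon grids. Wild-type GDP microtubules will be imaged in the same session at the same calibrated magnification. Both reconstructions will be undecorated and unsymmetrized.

Pixel size is the usual worry with so small a difference, but your shared, calibrated magnification takes care of that. I am more interested in your letting a polymer of identically altered parts represent the natural one. An error too slight to matter in one part is probably reinforced when all its neighbours have it too.

Your alteration is glutamate to glutamine, about as gentle as they come. Even so, pure Q elongates about 1.6 times faster than wild type, nucleates nearly three times faster, and curves. Expect a rise near 82.3 Å against 81.5 Å for GDP, whereas the best available mimic gives 83.2 Å. Your measurement could be precise and still miss half the expansion.

So change the sample first, because Q works best as the minority partner of αE254N. Try 2 µM Q with 8 µM N, and adjust within 5–30% Q until seeded growth matches recombinant wild type and the filaments are straight and evenly bound by EB3. Above 30%, the curvature returns. Since speed will then agree by design, test nucleation, persistence length and protofilament number as well. Once those agree, run your imaging plan on the undecorated mixture and report the result as a mimic's.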